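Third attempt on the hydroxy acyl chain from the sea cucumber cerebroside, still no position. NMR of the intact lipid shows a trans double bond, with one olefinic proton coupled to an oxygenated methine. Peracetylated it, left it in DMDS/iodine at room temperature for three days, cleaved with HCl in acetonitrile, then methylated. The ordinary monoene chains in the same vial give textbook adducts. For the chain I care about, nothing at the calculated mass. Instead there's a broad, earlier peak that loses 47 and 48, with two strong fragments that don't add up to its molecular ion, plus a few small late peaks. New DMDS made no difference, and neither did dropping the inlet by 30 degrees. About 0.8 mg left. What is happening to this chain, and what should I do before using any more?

Your chain is most likely undergoing allylic substitution. The NMR suggests an allylic alcohol, and acetylation makes that a leaving group. DMDS/iodine at room temperature mainly replaces it with methylthio, with or without migration of the double bond.

The resulting pair of isomeric allylic sulfides would explain the broad, early peak and the losses of 47 (methylthio radical) and 48 (methanethiol). The late peaks are probably tris(methylthio) products of further addition, which stay minor even after days. Stop using DMDS here, because these products locate only the three-carbon allylic unit. Skipping acetylation will not help: the free alcohol gives mainly the normal adduct, but HCl in acetonitrile destroys it, again leaving mostly the sulfides.

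Before spending any more, check three things:

- Compare the early peak's molecular ion with your calculated adduct. Substitution without addition puts it 106 lower if you calculated with that acetate retained, or 64 lower for the free alcohol.
- Compare spectra across that peak, since each isomer probably supplies one of your fragments. For R-CH(OH)-CH=CH-R′, expect m/z 86 + R and 86 + R′, which add up to the molecular ion plus 86 and locate the allylic unit.
- Trace the oxygenated methine by COSY, TOCSY and, if sensitivity allows, HMBC. An ordinary sphingosine base shows the same coupling, so a link to the nitrogen-bearing methine would put that alkene in the base. If the methine is instead next to the amide carbonyl, you have a 2-hydroxy-3-enoyl chain and your position.

If it lies further along the chain, rehearse the following on a model allylic alcohol, such as reduced methyl oleate hydroperoxides:

- Hydrogenate about 100 µg of intact lipid over platinum oxide in ethanol before any acid treatment, since acid also rearranges allylic alcohols. Then cleave, methylate and silylate with BSTFA at 60 °C for 30 minutes. Cleavage beside the silyl ether locates the hydroxyl at one end of the allylic unit, and the double bond joined the other two carbons. Expect some deoxygenated product from hydrogenolysis.
- If that is ambiguous, treat another 100 µg with osmium tetroxide, then cleave, methylate and silylate. Cleavages between the oxygenated carbons, together with the known hydroxyl position, show which side the double bond was on. Micro-ozonolysis of the peracetate is the fallback.

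That leaves at least 0.6 mg. Store it dry under argon at −20 °C or below.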